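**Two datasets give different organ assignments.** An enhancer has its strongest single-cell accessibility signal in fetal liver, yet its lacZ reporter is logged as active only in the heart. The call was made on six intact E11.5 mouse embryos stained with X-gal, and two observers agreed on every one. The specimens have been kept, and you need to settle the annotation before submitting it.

Most people would recheck the photographs and then dismiss the accessibility signal. However, even clear-cut whole mounts can conceal liver staining, probably owing to blood colour and the heart directly above. Heart staining and liver accessibility each make this enhancer a priority for sectioning, though neither proves liver activity. Embed through graded ethanol and paraffin:alcohol mixtures, omitting xylene because it can strip the X-gal product. Inspect 5 µm sections of heart and liver without counterstain, using independent embryos and a nontransgenic control. Accept a liver negative only if its cells lack blue while the cardiac stain persists.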